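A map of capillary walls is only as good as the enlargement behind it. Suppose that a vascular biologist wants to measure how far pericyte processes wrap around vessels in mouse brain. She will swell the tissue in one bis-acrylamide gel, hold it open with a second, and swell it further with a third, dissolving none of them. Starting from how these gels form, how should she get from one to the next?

Every such image comes from networks polymerized inside a gel that is still reactive. Bis-acrylamide has two vinyl groups, and sometimes only one reacts. The spare is anchored, so it survives rinsing and can join the next network. Supplying radicals without monomer might use up those spares. Whatever its mechanism, this quench improves fidelity in mouse brain, as judged at the bench rather than by quantified comparison. Before both later castings, she should therefore incubate the gel for 2.5 hours at 37 °C in aqueous 0.2% ammonium persulfate with 0.2% TEMED, then wash it in warm and room-temperature water.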